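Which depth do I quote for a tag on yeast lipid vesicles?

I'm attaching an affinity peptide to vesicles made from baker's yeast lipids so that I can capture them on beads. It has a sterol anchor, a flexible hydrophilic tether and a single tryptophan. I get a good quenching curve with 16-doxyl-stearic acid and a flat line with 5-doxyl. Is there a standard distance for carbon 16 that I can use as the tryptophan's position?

No distance can be quoted from that pair of curves. Your tryptophan could be sitting in water, with the floppy 16-doxyl chain curling up to reach it. True burial would usually give some 5-doxyl quenching as well.

The most useful next experiment is an acrylamide titration, with and without vesicles, at 290 nm excitation. Plot unquenched over quenched intensity against concentration and compare slopes, running anchor-free peptide as a control. Record the emission peaks too. A much smaller slope together with a blue shift means burial. A largely preserved slope with a peak around 350 nm means exposure.

A peptide that never attached would give that second result too. Check attachment by titrating it into di-8-ANEPPS-labeled vesicles and looking for a saturating change in the 455/525 nm excitation ratio, read at 670 nm. If it is both bound and exposed, place the tryptophan at the surface.

The curling explanation is inferred, and support comes from a narrow range of peptides in POPC, so verify that your yeast membranes take up both probes.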